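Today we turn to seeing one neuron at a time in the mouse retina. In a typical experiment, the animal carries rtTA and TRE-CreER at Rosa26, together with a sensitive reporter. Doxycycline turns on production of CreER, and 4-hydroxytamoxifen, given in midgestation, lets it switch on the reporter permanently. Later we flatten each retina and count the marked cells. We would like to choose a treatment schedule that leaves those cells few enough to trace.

The number of cells you count depends on whether the Tet promoter was active about a week before recombination was triggered. Without that early activity it can lose inducibility, most likely by epigenetic silencing. So the natural schedule, with doxycycline just ahead of the trigger, tends to give empty retinas. Turning up 4-hydroxytamoxifen does not help cells that make no CreER.

Think of the drugs as having separate calendars. Doxycycline begins two to four days after the plug, well before pregnancy shows. Day five is about the limit, while starting at conception lets some cells recombine on their own. The trigger comes as one intraperitoneal injection between days ten and twelve. A sensible first attempt is 1 mg/mL doxycycline in the water, ending a day after that injection.

Hold that schedule steady, and adjust the injected dose until you most often get one to fifty traceable cells. Include litters without the injection to see background, and expect some blanks regardless. The evidence for these dates is narrow, so with another locus or tissue, try early and late starts side by side.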